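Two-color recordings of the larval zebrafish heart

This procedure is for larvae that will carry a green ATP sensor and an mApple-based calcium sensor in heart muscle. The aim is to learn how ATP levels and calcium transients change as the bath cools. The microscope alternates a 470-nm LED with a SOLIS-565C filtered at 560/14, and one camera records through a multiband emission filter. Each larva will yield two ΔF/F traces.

1. Mount a 450-nm longpass in the excitation path. The 565-nm LED has a second peak near 425 nm that can penetrate its bandpass. Any green fluorescence this excites would reach the camera during red frames and could shrink the calcium ΔF/F. The leak has not been shown to be large enough to matter, so the filter is cheap insurance.

2. Fix the powers and exposures. Crosstalk depends on the energy each LED delivers, so controls must use the experimental settings.

3. Image green-only larvae and nonexpressing siblings under both LEDs. Match their age and mounting, because the siblings supply the autofluorescence blank. This is the essential control, since everything below assumes clean red frames.

4. Subtract the blank in each channel. Multiply the remaining 565-nm signal by experimental green brightness divided by control green brightness. This estimates the green light in your real red frames.

5. Compare that estimate with the calcium sensor's signal. If it is negligible, the red frames need no unmixing. Otherwise, image with and without the longpass. A fall greater than ordinary transmission loss shows violet leakage, so keep the filter in. No such fall points to direct excitation or a mismatched blank, which you should sort out before continuing.

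6. Image purified mApple and buffer under both LEDs. Divide the blank-subtracted 470-nm signal by the blank-subtracted 565-nm signal to obtain C. Expect several percent at typical settings, because blue light excites the red protein regardless of the longpass.

7. Weigh C × F565 against the ATP signal. When it is small, go straight to ΔF/F, as subtraction would add noise. When it is appreciable, calculate F470 − C × F565 first.

8. Cross-correlate the channels after any subtraction. A negative dip at zero lag suggests overcorrection, so remeasure C if one appears. Otherwise, go on to compare temperatures.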